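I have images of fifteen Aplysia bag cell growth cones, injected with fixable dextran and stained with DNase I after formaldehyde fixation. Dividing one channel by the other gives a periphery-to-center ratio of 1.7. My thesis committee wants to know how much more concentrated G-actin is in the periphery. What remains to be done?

Your 1.7 may be low. DNase I also labels pointed ends and mitochondria, and limited evidence puts this background highest centrally.

To check, extract living sister cones for 3–5 minutes with 1% Triton X-100 in osmotically matched cytoskeleton-stabilizing buffer containing 10 µM each of phalloidin and taxol. Wash, fix, then stain and image alongside fixed-first cones. For each region, divide mean background-subtracted DNase I in extracted cones by that in fixed-first cones, ignoring dextran. Report these fractions with your ratio. A larger central fraction suggests understated enrichment, while a larger peripheral one warns of artifact.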